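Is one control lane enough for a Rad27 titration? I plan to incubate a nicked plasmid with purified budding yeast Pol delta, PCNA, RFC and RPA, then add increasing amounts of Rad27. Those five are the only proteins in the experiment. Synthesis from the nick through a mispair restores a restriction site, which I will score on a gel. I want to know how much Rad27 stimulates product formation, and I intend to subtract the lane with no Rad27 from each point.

Yes, that is the right lane to subtract. Pol delta can restore your site on its own by displacing the nicked strand, and your zero point measures how much product it makes that way.

The subtraction becomes misleading when the test lanes contain a second addition that changes this background. In yeast mismatch repair reactions, a slight molar excess of Msh2-Msh6 over PCNA nearly eliminates the displacement product. Subtracting a core-only lane from a reaction containing both Msh2-Msh6 and nuclease then removes too much and understates what the nuclease does.

Your tubes contain no Msh2-Msh6, and Rad27 is the only variable. The core-only lane is therefore already the reaction that lacks only nuclease, and any change from it belongs to the effect you want to measure.

Match the storage buffer and incubation time across the series. Score total cut DNA and normally migrating product separately, since an unremoved flap slows the fragment that carries it. Then subtract the corresponding zero-Rad27 value from each point and plot the differences as stimulation by Rad27.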